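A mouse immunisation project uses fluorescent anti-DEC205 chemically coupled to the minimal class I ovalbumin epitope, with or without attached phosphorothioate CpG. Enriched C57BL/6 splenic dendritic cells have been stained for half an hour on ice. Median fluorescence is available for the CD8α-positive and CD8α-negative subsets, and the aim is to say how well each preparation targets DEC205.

Fluorescence counts bound conjugates, whichever component holds them. The antibody, peptide and CpG can each bind, so, roughly, signal = background + receptor route + peptide route + CpG route. Subtracting a bare isotype leaves both cargo terms credited to DEC205.

Those terms can persist on receptor-negative cells and under receptor blockade. It follows that a similarly loaded isotype reveals them, and that each needs its own competitor. Titrate to a subsaturating dose, perhaps 30 nM. Pretreat for 15 minutes with 100 µg/ml unlabelled antibody, 15 µM free peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide.

With unblocked median U, competed median C and background B, the signal available is U − B, so the fraction removed is (U − C)/(U − B). Routes overlap, so fractions need not add to one, and combinations also need testing.

If free peptide largely clears isotype-peptide staining, substitute a longer peptide or, preferably, fused full-length antigen, and retest, especially after attaching CpG. The supporting evidence is mainly qualitative, so measure each shift yourself and assess priming separately in vivo.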